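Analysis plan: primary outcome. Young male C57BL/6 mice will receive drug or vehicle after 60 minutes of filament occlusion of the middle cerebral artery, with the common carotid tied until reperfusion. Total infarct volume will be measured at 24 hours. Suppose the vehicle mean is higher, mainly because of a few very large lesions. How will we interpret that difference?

We will not infer protection from totals alone. Temporary carotid closure can add a posterior cerebral artery infarct, roughly doubling an affected mouse's lesion, so chance imbalance could mimic benefit. Because results differ between labs, a blinded reader will score our animals for hippocampal and thalamic infarcts, and we will report these by group alongside deaths and exclusions. If they explain the difference, we will consider efficacy unresolved. Before repeating the experiment, we will then pilot an open carotid with a 1.5 mm filament coating and a temporary pterygopalatine artery tie to keep ischemia deep.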